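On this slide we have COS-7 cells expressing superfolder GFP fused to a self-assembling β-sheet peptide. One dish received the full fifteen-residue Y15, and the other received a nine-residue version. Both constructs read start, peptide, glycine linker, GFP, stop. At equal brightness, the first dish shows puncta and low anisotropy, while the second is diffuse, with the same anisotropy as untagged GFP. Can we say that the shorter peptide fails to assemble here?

Think about when a diffuse cell could mislead us. Limited evidence suggests these tags can assemble poorly at the very C-terminus, which is why we put them first or follow them with HA. But our peptides already come first. A strictly monomeric cargo can also cluster without making spots. However, this GFP dimerizes weakly and makes puncta with the full tag, and hidden clusters should still have lowered the anisotropy. So yes, take the result at face value. Nine residues are too few under these conditions, and we keep all fifteen.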